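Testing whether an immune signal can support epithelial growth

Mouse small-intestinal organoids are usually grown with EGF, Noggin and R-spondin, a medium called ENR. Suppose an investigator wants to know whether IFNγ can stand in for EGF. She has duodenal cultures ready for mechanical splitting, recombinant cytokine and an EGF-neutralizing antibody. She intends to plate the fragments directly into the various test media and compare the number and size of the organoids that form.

Plating directly into test media could hide the benefit she is seeking. Newly fragmented epithelium is wounded, and as little as 0.25 ng/mL IFNγ lowers the fraction that forms organoids. Given 90 minutes later, that concentration has no such cost. Because the harm requires both wound and cytokine, a vehicle control cannot subtract it. The essential precaution is to let the tissue recover before treatment.

Begin with a single suspension, noting when it was disrupted, and distribute roughly 100 fragments into each 30 µL Matrigel dome. Cover the set domes with 500 µL of ENR without cytokine. Hold all wells for an identical interval of no less than 90 minutes; 24 hours provides a comfortable margin. Then count the established organoids.

Only now introduce the test media. Compare 0.25 ng/mL IFNγ with vehicle in medium lacking EGF and containing the antibody. Keep a matching pair in complete ENR, where counts may not respond. Renew the media after two days and restore plain ENR after four. The early proliferative effect of IFNγ gives way to a reduction in Lgr5-positive stem cells after five days, so four serves as a working limit, though its safety is unproven.

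On day 6, measure area to assess growth and number to assess establishment and survival. Passage at equal ratios on day 7, count on day 10, and divide each treated count by its vehicle count to obtain relative growth.

The mechanism of the early sensitivity is unknown, and delays between 5 and 90 minutes are untested. A pilot should therefore include immediate cytokine and vehicle arms, scored as viable organoids per fragment seeded. Loss peculiar to immediate treatment measures the injury effect in that line. Loss after delayed treatment as well calls for longer recovery or less cytokine.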